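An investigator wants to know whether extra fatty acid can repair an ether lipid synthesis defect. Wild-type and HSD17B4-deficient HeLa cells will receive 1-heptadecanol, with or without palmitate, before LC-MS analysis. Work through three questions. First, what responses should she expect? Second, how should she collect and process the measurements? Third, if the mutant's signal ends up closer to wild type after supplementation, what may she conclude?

Two lipid classes made by one pathway can respond differently to added fatty acid. All three answers follow from this.

**1. What should she expect?**

In wild-type HeLa cells, palmitate causes a marked loss of labeled ether phosphatidylcholine (PC) and only a slight loss of labeled ether phosphatidylethanolamine (PE). In cells lacking HSD17B4, it brings PE labeling almost all the way back, while PC labeling remains where it was. Someone following only PC would overlook the rescue and suspect strong inhibition of the whole pathway in wild type. Someone totaling the classes would see neither response clearly.

**2. How should she obtain the numbers?**

A workable design gives each line 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate, and includes vehicle-treated cultures that receive no heptadecanol. She measures PE(O-39:7) and PC(O-37:4) in every extract. Next, she divides each signal by an internal standard of the same class and by the sample's protein. From that value she subtracts the corresponding value for the unlabeled cultures. She then makes one graph for PE and another for PC, each showing both lines under both conditions.

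**3. What does a smaller gap mean?**

It depends on which line moved. Within each class, she compares the supplemented mutant with three groups. The unsupplemented mutant shows whether labeling rose at all. Unsupplemented wild type shows how near it came to normal. Supplemented wild type shows the difference remaining under the same treatment. For PC, the gap narrows because wild type falls, whereas for PE the mutant really rises.

PE is not established as the better gauge of total synthesis, so her claim should name the class that recovered. She should display both graphs and state that palmitate rescues ether PE, with the mutant's ether PC unchanged.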